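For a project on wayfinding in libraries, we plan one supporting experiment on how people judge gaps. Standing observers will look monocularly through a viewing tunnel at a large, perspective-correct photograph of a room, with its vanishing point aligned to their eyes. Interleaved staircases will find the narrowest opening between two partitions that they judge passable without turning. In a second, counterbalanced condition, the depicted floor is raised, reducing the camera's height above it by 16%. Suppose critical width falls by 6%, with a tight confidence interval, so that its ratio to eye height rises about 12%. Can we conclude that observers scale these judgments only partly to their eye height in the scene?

Your arithmetic holds: full scaling predicts a 16% fall in critical width, and 0.94 divided by 0.84 gives the 12% rise in the ratio. But that denominator is the camera's height, so your interpretation requires that the eye height observers actually see also fell by 16%.

Counterbalancing and interleaving make order effects and anticipation unlikely explanations, and the tight interval rules out noise as the source of the shortfall. The photograph's flatness could weaken scene cues, although monocular viewing through a tunnel removes much of the evidence for a flat surface.

Raising the floor, however, also changes the room's layout around the line of sight. The bases of the partitions move up, and so does the middle of the visible space. Perceived eye level depends on the surrounding visual frame as well as on gravity and perspective, so it may move up too. Aligning the vanishing point fixes the geometric horizon, but indoors that horizon must be inferred, and the tunnel hides outside references that might steady it.

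The shift needed is small. For an eye height of 160 cm, you would raise the floor about 26 cm. If perceived eye level at the partitions rose by 16 cm, effective eye height would fall by only about 10 cm, or 6%, and perfect scaling would produce exactly your result. At an assumed distance of five metres, that is under two degrees. With a fixed ceiling, the room's vertical midpoint would itself rise 13 cm. Whether your observers would follow it that far is a guess, but nothing in the design excludes it.

You could report that judgments changed less than camera height did, but concluding that scaling is partial risks mistaking a weakened manipulation for weak reliance on eye height. Have the same observers set a marker on the partitions to their apparent eye level in both conditions, and measure its height above the depicted floor. Claim partial scaling only if critical width falls proportionally less than that height.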